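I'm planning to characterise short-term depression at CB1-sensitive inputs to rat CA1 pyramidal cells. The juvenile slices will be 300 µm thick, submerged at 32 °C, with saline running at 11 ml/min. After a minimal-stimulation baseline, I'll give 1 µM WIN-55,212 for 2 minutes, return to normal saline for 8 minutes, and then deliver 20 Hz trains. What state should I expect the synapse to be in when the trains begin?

You are using a lipid-soluble drug as a label, ahead of a measurement that needs the unmodulated state. Drugs of that sort are often written off as permanent, but that experience comes from prolonged exposure. A brief encounter can behave differently, probably because little is deposited in the tissue.

After 10 minutes or more of WIN, release would stay low, and your trains would tend to show too little depression. Carrying that expectation over to your plan, though, could lead you to abandon a workable screen, or to add an antagonist that leaves CB1 receptors occupied throughout the trains.

Your pulse, flow and temperature are the ones under which WIN can wash out unaided. Expect a sensitive input to sink to about 60% of baseline, with considerable variation, and to return after roughly 5 minutes of washing. Stop at 2 minutes even if the amplitude is still falling, and don't slow the pump. Support for this recovery is limited, so use the remaining wash to confirm that the mean amplitude, failures included, is steady within its original range. If it isn't, wait longer or drop the cell. A restored amplitude doesn't prove every receptor is empty, so in some cells record trains before WIN as well, and check that the two sets agree.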